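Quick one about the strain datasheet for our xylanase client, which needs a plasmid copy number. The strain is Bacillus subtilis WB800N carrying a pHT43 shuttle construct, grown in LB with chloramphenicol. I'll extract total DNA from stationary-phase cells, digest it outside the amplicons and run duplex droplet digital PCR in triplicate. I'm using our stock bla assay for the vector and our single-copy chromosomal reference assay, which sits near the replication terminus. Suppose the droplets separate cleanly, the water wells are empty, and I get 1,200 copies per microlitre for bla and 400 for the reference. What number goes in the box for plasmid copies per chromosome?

Dividing 1,200 by 400 gives three bla targets for each reference target. To call that a plasmid copy number, we need the reference to count only chromosomes and bla to count only plasmids, so it helps to check each side separately.

The reference is well chosen. Replicating cells carry extra copies of sequences near the origin, but a terminus marker in stationary phase largely avoids that bias. Extracting total DNA avoids deliberate enrichment of either molecule, and digestion separates plasmid multimers that would otherwise share a droplet and count once. Chloramphenicol selects for cells that keep the plasmid, which is simply part of the stated growth condition. Polymerase preparations can carry traces of bla DNA, but your empty water wells rule out a meaningful contribution.

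That leaves the host, which water cannot test. WB800N was made through repeated gene disruptions and marker changes. Such work commonly uses E. coli vectors carrying bla, and backbone can remain in the chromosome without appearing in the short genotype. I do not know that it did here. However, a chromosomal bla would give equally clean droplets and equally tight triplicates. One copy would supply 400 of your 1,200, leaving two plasmids per chromosome, so reporting three would overstate the result by half. DNA from the untransformed strain measures that contribution directly.

Run plasmid-free WB800N through the same digest and duplex assay before filling in the box, then enter 3.0 minus its bla-to-reference ratio. That gives 3.0 if the host is negative and 2.0 if it carries one copy. Chromosomal bla is an unconfirmed risk, but plausible enough that I would not send the client 3.0 without this control.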